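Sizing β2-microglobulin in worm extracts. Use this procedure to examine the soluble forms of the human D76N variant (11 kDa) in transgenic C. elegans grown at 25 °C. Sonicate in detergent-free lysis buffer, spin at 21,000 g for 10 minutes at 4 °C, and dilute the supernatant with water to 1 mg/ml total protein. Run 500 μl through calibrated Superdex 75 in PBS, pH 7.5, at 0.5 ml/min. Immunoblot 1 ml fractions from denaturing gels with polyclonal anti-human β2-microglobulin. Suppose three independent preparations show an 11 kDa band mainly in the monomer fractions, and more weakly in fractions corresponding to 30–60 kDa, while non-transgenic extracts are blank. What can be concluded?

The blot detects β2-microglobulin chains after denaturation, whereas elution position reports the hydrodynamic size of whatever carried them through the column. An 11 kDa band in earlier fractions therefore indicates a larger species that came apart in sample buffer. The blank non-transgenic extracts make antibody cross-reaction an unlikely source.

Could a purely monomeric sample give this pattern? On a standard analytical Superdex 75 column, 30–60 kDa species elute roughly 2–4 ml ahead of an 11 kDa protein. A 500 μl load and 1 ml fractions could spread monomer into a neighbouring fraction, but hardly across that whole range, and sticking to the resin would delay elution. Association during electrophoresis cannot change which fraction contains the protein. Association during the run is also unlikely to dominate, because the variant is a small part of just 1 mg/ml total protein, at near-neutral pH, and is diluted further on the column. These conditions favour dissociation, although some change during sonication cannot be excluded.

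The identity of the larger species is less constrained. A few β2-microglobulin chains bound together and one chain bound to a worm protein would give the same band, so apparent mass cannot be converted directly into a subunit count. The spin also removes large insoluble material, which limits the result to the soluble pool, as intended.

The supported conclusion is that soluble D76N β2-microglobulin in these extracts is mainly monomeric, with a reproducible minority in larger, SDS-dissociable species of apparent mass 30–60 kDa. These are consistent with small oligomers, although showing that they contain only β2-microglobulin would require analysis of their composition, for example by immunoprecipitation and mass spectrometry. Their share in the living worm may differ, since weak complexes can dissociate on dilution.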